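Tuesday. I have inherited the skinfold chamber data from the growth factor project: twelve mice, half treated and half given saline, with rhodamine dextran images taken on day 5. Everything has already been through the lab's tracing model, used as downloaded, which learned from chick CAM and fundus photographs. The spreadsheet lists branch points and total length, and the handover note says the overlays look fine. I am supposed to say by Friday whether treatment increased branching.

I could compare the two columns today, but I do not yet know what those branch points are. This model may read one very thick venule as a tangle of little vessels. Every tiny cross-link would add junctions while barely changing length, and counts can end up near ten times a person's. So neither sensible lengths nor the handover note reassures me. If the growth factor widens venules, I could report branching that never happened.

My instinct is to examine the dim capillaries, but the fattest vessels have to come first.

I will settle the definition now: arterioles and venules count, and capillaries do not. I must apply that to the software's markers too, or part of the gap will just reflect different rules.

From treated and saline mice, I will crop regions around the widest vessels, plus a patch of fine ones. I will do all the reference tracing myself, marking forks before opening any overlays.

Then I will follow each wide vessel at high magnification. I want one line down its middle, branching only where a real vessel leaves. Rings, ladders and doubled tracks inside it are false. Next I will check for forks marked more than once, then traced debris, then overlooked branches. Each of the four errors gets its own column.

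For matching crops I need automated/manual, split by group, and a Bland-Altman plot of manual minus automated against their mean. Branches and length get separate treatment. If the points slope downward, subtracting a fixed number cannot help.

Few false junctions and a steady ratio would let me report a relative difference. Otherwise my options are hand tracing, at about twelve minutes an image, retraining, or validated length. With Friday's deadline, hand tracing seems likeliest.

Rerunning the model would only show that it repeats itself. Nor can I divide by ten, since that figure is a thinly supported warning.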